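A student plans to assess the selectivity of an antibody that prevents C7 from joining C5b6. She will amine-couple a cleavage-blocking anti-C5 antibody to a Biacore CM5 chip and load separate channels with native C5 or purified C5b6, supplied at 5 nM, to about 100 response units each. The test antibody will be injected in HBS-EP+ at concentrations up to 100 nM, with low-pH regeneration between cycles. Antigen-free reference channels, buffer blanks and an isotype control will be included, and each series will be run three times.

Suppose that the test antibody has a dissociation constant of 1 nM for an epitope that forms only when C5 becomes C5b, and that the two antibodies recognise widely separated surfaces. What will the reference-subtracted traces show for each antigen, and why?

Surface plasmon resonance reports mass accumulating on the chip, so the test antibody gives a reference-subtracted signal only where its epitope is present and accessible. Native C5 lacks this epitope, whereas C5b6 contains C5b and carries it.

Could capture hide or disrupt that site? This would require the capture antibody to overlap it, crowd it or substantially reshape the complex. The antibodies bind widely separated surfaces, so obstruction is unlikely. Blocking cleavage is also no reason to expect inactivation, because C5b6 has already been cleaved and is a stable complex. Loading to 100 response units itself confirms that each antigen is held.

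With a dissociation constant of 1 nM, equilibrium occupancy will be about 50% at 1 nM, 91% at 10 nM and 99% at 100 nM. IgG is roughly 150 kDa and C5b6 roughly 285 kDa, so one antibody per complex would give a maximum of roughly 50 response units, somewhat less if some antibodies bridge two complexes.

The C5b6 traces will therefore rise in a concentration-dependent manner, approach saturation at a few tens of response units and fall slowly when buffer returns. The native C5 traces will stay essentially flat up to 100 nM, as will the isotype control, showing that the antibody selectively recognises the epitope formed when C5 becomes C5b.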